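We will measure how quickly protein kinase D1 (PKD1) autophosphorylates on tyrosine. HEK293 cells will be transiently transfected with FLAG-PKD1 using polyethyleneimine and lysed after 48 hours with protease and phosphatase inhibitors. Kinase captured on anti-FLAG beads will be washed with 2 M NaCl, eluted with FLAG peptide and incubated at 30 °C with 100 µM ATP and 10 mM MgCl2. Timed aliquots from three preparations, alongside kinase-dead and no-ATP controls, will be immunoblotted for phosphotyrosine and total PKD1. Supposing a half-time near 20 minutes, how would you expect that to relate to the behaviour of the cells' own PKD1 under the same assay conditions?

Let's start with what overexpression could change. Could it give PKD1 a tyrosine activity that the native protein lacks? We are making the same catalytic domain in the same human cells, with the same folding machinery, and abundance alone does not change which residues an active site accepts. We would need much of the tagged protein to adopt a different, stable state that survives purification. Overexpression can shift basal activation-loop phosphorylation, but that is more likely to adjust the rate than to create a new activity. Concentration could also matter if the reaction runs between molecules, so we should compare the two proteins at matched concentrations.

Next, could a passenger tyrosine kinase be doing the work? It would have to survive 2 M NaCl and peptide elution, and it would probably label kinase-dead PKD1 too. If that control stays flat, this becomes unlikely, while the no-ATP control accounts for phosphotyrosine carried over from the cells.

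That wash also removes many regulatory partners, which could make a large difference relative to an intact cell, where phosphatases are active as well. However, our comparison is under the same assay conditions, and endogenous PKD1 washed the same way would lose those partners too.

So, with clean controls, we expect the cells' own PKD1, similarly purified and at a similar concentration and activation state, to autophosphorylate on tyrosine with a half-time of roughly 20 minutes. That describes the isolated enzyme and does not tell us how much of this phosphorylation occurs in living cells.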